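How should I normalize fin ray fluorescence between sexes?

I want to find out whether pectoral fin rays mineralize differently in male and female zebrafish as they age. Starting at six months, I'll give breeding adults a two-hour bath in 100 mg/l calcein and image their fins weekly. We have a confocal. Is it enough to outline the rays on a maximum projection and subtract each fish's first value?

Best answer: Your males' pectoral fins carry breeding tubercles, keratinized spikes in the skin over the rays. Tubercle caps can stain in a calcein bath, and on the jaw they can go dark overnight and become stainable again 7–14 days later. If fin caps behave similarly, your projection could show a false sex difference and false weekly changes. Subtracting the first value would not remove a signal that comes and goes.

Stain a few fish of each sex at the study age, and image the fins flat and edge-on at your bone settings. If superficial rows glow, compare values with and without them. If none do, restain two weeks later, and drop the idea of masking for that age and protocol if they are still dark.

If the rows make a difference that matters, try separating them by depth. Take stacks from the skin surface into the rays at fixed settings, find the boundary in each stack's orthogonal views, and mask the epidermis before projecting. Then compare background-subtracted means from the same landmark-defined ray segment in both sexes.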